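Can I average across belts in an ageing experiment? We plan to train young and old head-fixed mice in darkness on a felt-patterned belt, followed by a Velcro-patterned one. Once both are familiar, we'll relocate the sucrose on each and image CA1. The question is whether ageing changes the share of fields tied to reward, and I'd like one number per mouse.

Keep two numbers per mouse, because equally familiar belts need not be equivalent. There is a setup of this kind in which retained CA1 fields split fairly evenly between staying and following the reward on the first belt. On the second, roughly half follow and hardly any stay, and the bias survives days of training. Your average could therefore confuse an age difference in initial coding with an age difference in that shift.

Not every lab sees this pattern. Try a reward move in a few trained mice of each age, then repeat it on a new belt the next day. Count stationary, intermediate and reward-following fields, plus cells lacking a field in either block.

If reward following clearly rises, start half of each age group on Velcro and include controls retested on their original belt. Match fixed-reward training at around 700 laps per belt. Count laps, since older mice may run fewer each day.

Then compare young with old on the first belt, and make a separate comparison on the second.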